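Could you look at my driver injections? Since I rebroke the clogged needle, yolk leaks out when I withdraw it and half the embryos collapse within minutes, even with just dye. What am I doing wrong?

Your rebroken tip is almost certainly too wide or jagged. I can't see the needle, but leaking yolk and collapse within minutes, even with dye alone, point to mechanical damage. Start with a fresh one, breaking it with fine forceps at a slight angle to give an opening of about 5 to 10 µm.

Check these in order:

- The tip should slip through the chorion with little dimpling. If it squashes the embryo first, replace it.
- The volume may have jumped, because a wider opening delivers more at the same settings. Inject into mineral oil over a micrometer and adjust to a drop about 125 µm across, which is 1 nl. Recalibrate after every break.
- The back pressure may now be too high. If dye streams out between pulses, lower it until the flow just stops.

Then inject twenty one-cell embryos with dye, withdrawing along your entry line, and keep twenty uninjected. Nearly all should be intact after half an hour. If the controls look poor too, try another clutch. If only the injected ones collapse, borrow a colleague's needle and have them watch you.

To reduce clogging, spin the driver mix at full speed for five minutes and load from the top. Pull several spare needles so that replacing one is easier than rescuing it.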